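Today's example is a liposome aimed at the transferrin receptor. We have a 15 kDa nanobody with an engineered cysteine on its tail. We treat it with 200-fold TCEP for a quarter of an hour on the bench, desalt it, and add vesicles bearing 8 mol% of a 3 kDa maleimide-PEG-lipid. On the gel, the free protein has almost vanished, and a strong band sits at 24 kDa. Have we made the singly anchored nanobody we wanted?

Count the anchors. Subtract the protein mass from the conjugate mass and divide by the lipid mass: (24 − 15) / 3 is three. Resist blaming odd PEG migration. TCEP can apparently open even the buried disulfide, giving that crowded surface three thiols to capture.

So we change two things. We reduce for only 5 minutes, or 15 on ice, and desalt immediately. We also use 4 mol% maleimide-lipid plus 4 mol% methoxy-PEG-lipid. Going down to 1–2% can leave most of the protein uncoupled.

Couple at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then quench with 100-fold cysteine over maleimide. Before dialysis, run a gel beside free nanobody and the harsh preparation. We want most protein conjugated, and most conjugate near 18 kDa. If gentler reduction alone moves the band down, over-reduction is the likely explanation.

These settings rest on gels of one nanobody, so repeat the comparison for yours. An exact count needs mass spectrometry, and any effect on binding needs testing on cells.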